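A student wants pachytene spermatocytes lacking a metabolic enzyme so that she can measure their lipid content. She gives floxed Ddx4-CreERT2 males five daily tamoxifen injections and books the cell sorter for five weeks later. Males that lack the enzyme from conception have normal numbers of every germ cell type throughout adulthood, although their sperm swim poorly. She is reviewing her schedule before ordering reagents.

**1. When would a five-week delay spoil such an experiment?**

It would do so if deficient spermatocytes died and deficient precursors failed to replace them. Cells that escaped deletion would then dominate the sample.

**2. Does that apply to this enzyme?**

It does not. Males that never had the enzyme keep all their germ cell types in normal numbers, so deficient cells survive and progress.

**3. How should she proceed?**

She should keep her booking, which allows residual enzyme to clear, confirm depletion in each mouse, and compare lipids with those of tamoxifen-treated controls.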